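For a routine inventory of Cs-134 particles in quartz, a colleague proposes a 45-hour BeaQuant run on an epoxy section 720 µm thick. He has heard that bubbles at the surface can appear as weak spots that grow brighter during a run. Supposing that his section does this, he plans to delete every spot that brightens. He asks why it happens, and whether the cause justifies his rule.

The effect is real. In thick epoxy on this instrument, surface air pockets register as weak hotspots whose average rate increases for around 4–10 hours and then stops increasing. Long-lived particles, taken together, count at an even pace, and spots from dust or electronics weaken. The false signals are also much more irregular.

The cause has not been settled. Electric charge may accumulate in the pockets, but it is also possible that the whole thick section charges. In that case real grains might brighten too, and his rule would delete them. The proposed cause therefore cannot justify the rule.

Fortunately, the remedy does not depend on the explanation. He should polish the section to below approximately 100 µm, where pockets produce almost no hotspots. He will still need to watch for dust and electronic noise.

If he must preserve the thickness, he should do the following before counting any weak spots.

1. He should keep timestamped events from the very start, since trimming the early hours could hide the increase.
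2. He should lay an electron microscope image over the map to find the voids, and confirm a few particles by elemental mapping. These must include faint ones, which best resemble the spots in question.
3. He should outline those particles, a few bubbles far from any particle, and an unbroken blank patch, all from the same run.
4. He should cut the 45 hours into 25 intervals of 108 minutes, and plot each region's counts per interval as a fraction of its total.
5. He should plot the doubtful spots likewise and compare them with these groups, treating any verdict on a single spot as provisional.

He may omit a brightening spot as a probable bubble only if the reference bubbles brighten while the particles and blank hold constant. If the particles or blank brighten as well, he should abandon the rule and do the inventory on a thin section.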